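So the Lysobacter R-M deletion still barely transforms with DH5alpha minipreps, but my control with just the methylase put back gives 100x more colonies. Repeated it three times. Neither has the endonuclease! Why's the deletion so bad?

My best bet is that your methylase normally silences a methylation-dependent (Type IV) nuclease. Deleting the locus would release it to attack Dcm-methylated DH5alpha DNA, sparing the deletion's chromosome, which lacks the mark. Restoring the methylase would shut it off again. That needs testing in Lysobacter, and there are alternatives.

- The methylase may protect incoming DNA from another nuclease with overlapping sites, though that should also attack the deletion's chromosome. Search the genome with REBASE and DefenseFinder for candidates of either kind.
- Losing methylation may alter fitness or plasmid replication, whatever the DNA source.
- The strains may differ in another way, such as a secondary mutation or an effect of the complementation vector. Compare an independent deletion, an empty-vector control and ideally a catalytically dead methylase. Shared sequence with a resident vector could also rescue your plasmid by recombination.

The quickest test is to prep the same plasmid from the deletion, the methylase-only strain, DH5alpha and dam dcm E. coli, then transform equal amounts into both recipients. Plate without selection to measure survival. A Type IV nuclease predicts that the deletion accepts its own and dam dcm DNA well, with the methylase helping only the other two preps. Passage through DH5alpha should erase that advantage, excluding plasmid mutation. Rescue only by DNA from the methylase strain points to protection. Poor transformation with every prep points to a general recipient defect.

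If it looks like Type IV, use RNA-seq to find nucleases upregulated in the deletion, growing both strains as for competent cells. Deleting the right candidate should abolish the source effect.

Meanwhile, use the methylase-only strain as your working host, or make a clean deletion of just the endonuclease, which is also the right mutant for measuring restriction.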